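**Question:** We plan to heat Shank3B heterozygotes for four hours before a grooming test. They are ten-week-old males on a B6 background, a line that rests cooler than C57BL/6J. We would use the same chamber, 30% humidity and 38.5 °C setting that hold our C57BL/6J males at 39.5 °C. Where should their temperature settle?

**Best answer:** You are reusing a setting in a different line, and any borrowed calibration misleads if the new subjects differ in the property it relies on. Here that property is how far the body settles above the air. The gap is about 1 °C in C57BL/6J but 6 °C in C58/J, which therefore needs a chamber at 33.5 °C and overheats at yours.

Your particular line, however, is known to have the same 1 °C gap as C57BL/6J at this age, sex and humidity. Its cooler resting temperature doesn't change that. Expect about 39.5 °C, keep the chamber at 38.5 °C, and run your normal session with its routine monitoring, saline and gradual cooling.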